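A molecular biologist would assume that using one PCR site makes a fair comparison of DNA replication origins. But I read that the site samples a single point on a peak of newly made DNA. A deletion can pull it nearer the summit, so a shortened origin looks stronger than it is.

Blood-separating strips hold a similar trap. Their plasma zone looks even, yet for unknown reasons it yields most protein beside the red cells. A piece cut there flatters the whole sample. In both cases, a change in the part measured masquerades as a change in the thing itself.

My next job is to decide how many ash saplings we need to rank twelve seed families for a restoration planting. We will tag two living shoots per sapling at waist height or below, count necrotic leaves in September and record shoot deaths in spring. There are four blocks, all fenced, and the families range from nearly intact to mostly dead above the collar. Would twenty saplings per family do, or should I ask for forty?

Before calculating anything, I notice that a fixed height needn't give me the same kind of shoot, and replication can't average away a difference in what gets sampled. Waist height is my PCR site. Crown loss, like the deletion, changes what lies there, replacing branches with collar sprouts.

Those sprouts are my unrepresentative band of plasma. Very vigorous ones, with over 20 leaves, can show far less necrosis and spring mortality than ordinary shoots, although the evidence is thin and the reason unknown. Forty saplings might just make me more confident in choosing a susceptible family.

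I'll therefore base the sample size on saplings offering two ordinary branch terminals, and report how many in each family have none left. I'll record every shoot's origin and leaf count, analyse those above 20 leaves separately, and then refit with them included to see whether the ranking moves.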